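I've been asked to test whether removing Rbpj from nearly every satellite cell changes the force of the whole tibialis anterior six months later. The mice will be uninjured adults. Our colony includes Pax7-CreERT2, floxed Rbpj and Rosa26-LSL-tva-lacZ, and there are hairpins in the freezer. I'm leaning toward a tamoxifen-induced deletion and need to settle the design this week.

If I were scoring individual labeled cells, I shouldn't discard RCAS just for preferring dividing ones. Tail-vein dosing marks enough TVA-bearing satellite cells in this muscle for that, though labs vary and I'd have to check it locally. But my question requires gene loss across almost the entire pool, and having enough cells to count doesn't provide that. The ordinary design fits. I'll use the Pax7-CreERT2 conditional knockout, give the same tamoxifen to Cre-positive controls with wild-type Rbpj, verify deletion in sorted cells soon afterward, and measure force at six months.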